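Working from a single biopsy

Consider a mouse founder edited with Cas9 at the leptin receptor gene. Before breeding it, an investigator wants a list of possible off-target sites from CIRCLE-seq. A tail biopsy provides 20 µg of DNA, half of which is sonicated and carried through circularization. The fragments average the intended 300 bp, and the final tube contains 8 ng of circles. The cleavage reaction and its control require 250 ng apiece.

Most people would first collect more tissue, but at this recovery they would need over 600 µg of DNA. It is better to try enzymatic fragmentation, which can yield several percent of the input as circles. Sonicated fragments may ligate poorly despite being the correct size, although that explanation is untested.

Digest 3.5–4 µg of EDTA-free DNA to 300 bp, for example with KAPA HyperPlus, and leave the later steps unchanged. Because the gain is not well replicated, measure the fraction recovered. Divide 500 ng by that fraction, and take another biopsy only if the available DNA falls short.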